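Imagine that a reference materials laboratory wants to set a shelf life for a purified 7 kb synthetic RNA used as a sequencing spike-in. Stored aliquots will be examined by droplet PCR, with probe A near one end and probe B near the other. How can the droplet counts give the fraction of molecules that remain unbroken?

Molecules enter droplets randomly. Let the mean numbers per droplet be x for A-only pieces, y for B-only pieces and w for whole molecules. Poisson statistics give the fractions lacking A, lacking B and lacking both:

P = exp[−(x + w)]

Q = exp[−(y + w)]

R = exp[−(x + y + w)]

Hence w = ln[R/(PQ)]. Dividing by the mean abundance of the two ends gives the unbroken fraction, 2w/[−ln(PQ)].

This derivation assumes that both ends of a whole RNA reach one droplet and are detected. Making cDNA beforehand with hexamers or oligo(dT) violates that assumption, shifting counts from w into x or y just as storage damage would. Algebra cannot separate the two. So partition the RNA itself and reverse transcribe within the droplets.

Detection can still fail there, and laboratories obtain differing results. Test the assumption on replicate, nearly intact samples of the spike-in, with R well above 0.8 and a control omitting reverse transcriptase. A fraction far below the electrophoretic value calls for rechecking the material, then retesting a changed workflow. With matching values, begin the storage series.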